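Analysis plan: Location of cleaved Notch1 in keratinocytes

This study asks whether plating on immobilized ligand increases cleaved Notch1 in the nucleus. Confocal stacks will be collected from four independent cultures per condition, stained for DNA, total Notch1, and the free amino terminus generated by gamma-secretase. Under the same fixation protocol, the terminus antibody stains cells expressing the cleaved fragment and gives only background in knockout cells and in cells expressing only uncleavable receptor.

Signal from the terminus antibody will be interpreted as cleaved Notch1. Such an assignment would be doubtful if it depended on total staining without precursor staining, because an obscured precursor epitope can produce that pattern in the absence of cleavage. Here a validated reagent detects the product directly, so standard intensity analysis is appropriate and no further control for precursor masking is planned.

All stacks will be acquired with identical, nonsaturating settings. An analyst blinded to condition will segment nuclei in three dimensions from the DNA channel and define the surrounding cytoplasm. Background measured in knockout cells will be subtracted from each antibody channel.

The primary outcome will be mean nuclear intensity of the terminus stain. Its nuclear-to-cytoplasmic ratio will be secondary, and total Notch1 will be reported to describe overall expression. Cell values will be averaged within each culture, which is the unit of replication. Ligand and control conditions will be compared as paired culture means, with the difference and its 95% confidence interval reported as the change in nuclear cleaved Notch1.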